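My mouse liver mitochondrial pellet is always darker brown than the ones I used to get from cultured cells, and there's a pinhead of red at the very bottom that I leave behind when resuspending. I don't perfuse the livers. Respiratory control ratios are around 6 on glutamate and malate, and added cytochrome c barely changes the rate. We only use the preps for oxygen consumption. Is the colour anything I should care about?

No, that colour is normal. Liver mitochondria are rich in cytochromes, flavins and iron, and usually make a much browner pellet than those from cultured cells. The red pinhead is residual red blood cells, as expected without perfusion, and leaving it behind is exactly right.

A respiratory control ratio around 6 on glutamate and malate shows good coupling, and the minimal cytochrome c response shows that the outer membranes are intact. There is no reason to add perfusion or further purification for oxygen consumption, so carry on as you are.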